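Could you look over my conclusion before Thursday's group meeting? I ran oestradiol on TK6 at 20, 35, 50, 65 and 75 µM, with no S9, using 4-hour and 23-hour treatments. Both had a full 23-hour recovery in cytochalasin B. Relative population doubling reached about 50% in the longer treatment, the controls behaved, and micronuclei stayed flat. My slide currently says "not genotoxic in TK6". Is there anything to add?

That slide could be announcing a false negative. Oestradiol can give flat counts after a day's treatment even with your toxicity and recovery. It stalls cells in G1, and they may need longer to get through mitosis with the hormone still around. Time in clean medium won't provide that.

Change the slide to "no increase after up to 23 hours of exposure", and then do the following.

Rerun your two schedules with a third that keeps oestradiol on for 48 hours. Wash it out and give your usual 23 hours in cytochalasin B. Your concentrations are a reasonable starting range. Give each schedule its own vehicle controls, and dilute before anything reaches a million cells/mL.

In companion flasks without cytochalasin B, recheck 100 × treated doublings/control doublings, allowing for those dilutions. You want about 50% at the top.

If micronuclei rise significantly with concentration and exceed your historical limits, report a positive with its exposure time. Say "negative without S9" only if all three schedules are valid and flat. The evidence behind this timing is slim, so aim for three independent runs.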